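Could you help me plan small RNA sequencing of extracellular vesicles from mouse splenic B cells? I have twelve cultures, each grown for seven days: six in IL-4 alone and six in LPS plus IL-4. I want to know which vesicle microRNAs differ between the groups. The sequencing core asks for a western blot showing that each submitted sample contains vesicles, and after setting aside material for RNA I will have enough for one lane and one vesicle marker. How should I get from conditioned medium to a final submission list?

Each band on a vesicle blot arises from protein that the cells packaged and released, and what B cells release depends on their stimulus. After seven days in IL-4 alone, their vesicles give a dependable CD9 band, but CD81 and CD63 are not reliably detected. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4.

Build your submission list on CD9 for all twelve samples. CD81 looks natural because B cells carry it on their surface, but requiring it could eliminate your IL-4 group and leave you with no microRNA comparison.

1. Spin the media at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the supernatant each time. Collect vesicles at 118,000 × g for 70 minutes.
2. Take cell-free medium through the same spins, since serum can supply CD9.
3. Try an anti-mouse CD9 antibody on a pilot preparation from each group. If you cannot spare about 10 µg of protein per sample, find the lowest detectable load now.
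4. Run the samples in non-reducing SDS buffer beside the medium control and cell lysate. Confirm loading with Ponceau stain.
5. Cut the membrane near 50 kDa. Probe below the cut for CD9 (22–27 kDa) and above it for calnexin (about 90 kDa), which flags cell debris.
6. Submit samples with CD9 clearly above the medium control and no detectable calnexin, provided the lysate shows calnexin. If CD9 is missing, check a known positive sample before excluding anything.

Tell the core that absent CD81 or CD63 would not disqualify an IL-4 sample. The evidence for this pattern is limited and qualitative, so your pilot matters. These acceptance criteria are also conventional checks and do not guarantee good libraries, so keep your usual RNA quality controls.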